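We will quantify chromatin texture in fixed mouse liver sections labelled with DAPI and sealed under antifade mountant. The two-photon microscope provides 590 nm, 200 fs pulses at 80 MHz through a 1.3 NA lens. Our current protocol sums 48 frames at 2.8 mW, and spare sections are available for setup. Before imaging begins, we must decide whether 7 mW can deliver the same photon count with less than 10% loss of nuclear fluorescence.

The decision will rest on bleaching at matched counts, with exponents fitted to our own sections. A default cubic law would predict about 16-fold faster fading and could wrongly exclude 7 mW, because bleaching exponents are specific to the dye.

Our working values for mounted DAPI are a bleaching exponent b above 1 and up to 2, and a signal exponent s of 1.7. The 2.5-fold power increase should therefore accelerate fading about 2.5–6 times and require about ten frames. Total bleaching scales as 2.5^(b−s), or roughly 0.5–1.3, and we will provisionally use 1.3. These values have a narrow basis and need local confirmation.

We will fit s from log signal against log power, excluding any flattening. Signal that recovers on returning to low power will be attributed to saturation. Drift-corrected decays from fresh fields at 2.8, 4.5 and 7 mW will give the rate per frame, k, and the slope of log k against log power will give b. For exponential decays, we will accept the fastest setting whose N frames keep 1 − exp(−kN) below 0.10, provided structure and texture scores are preserved.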